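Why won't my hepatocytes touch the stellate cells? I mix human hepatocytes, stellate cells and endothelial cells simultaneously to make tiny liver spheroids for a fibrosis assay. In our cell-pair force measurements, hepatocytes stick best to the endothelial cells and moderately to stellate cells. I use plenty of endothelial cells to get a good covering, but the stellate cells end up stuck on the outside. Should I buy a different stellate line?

Try fewer endothelial cells first. By your measurements, they outcompete stellate cells for the hepatocyte surface, so an abundant supply could seal it off. When scarce, they leave gaps where stellate cells can attach, although no adhesion has changed.

Hold the other two numbers constant and seed full, half and quarter endothelial doses. Stain all three populations early and at harvest, then choose a dose that preserves hepatocyte–stellate contact with adequate final coverage. This reasoning comes from mouse embryo models, where laboratories report mixed results, so let that series test it in liver cells.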